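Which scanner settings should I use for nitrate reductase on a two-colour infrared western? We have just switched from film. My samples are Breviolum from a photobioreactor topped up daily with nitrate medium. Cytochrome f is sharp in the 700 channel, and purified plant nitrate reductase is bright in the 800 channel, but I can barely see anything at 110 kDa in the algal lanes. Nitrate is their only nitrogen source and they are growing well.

Most people would turn up the sensitivity and load more protein. That will probably gain you little, because your controls suggest detection already works. Breviolum on a steady, generous nitrate supply can assimilate it while carrying barely detectable enzyme, whatever the imager.

Change how you prepare the cells. The enzyme surges when nitrate returns after starvation, so put three replicate cultures in nitrogen-free medium for four days. Keep a reactor sample and a starved sample for comparison. Then give portions of each culture 500 μM nitrate, 500 μM ammonium or no nitrogen, under roughly 150 μmol photons per square metre per second. Don't combine the sources, as an equal mixture can leave you near the uninduced signal. Pellet at three and six hours and lyse without delay.

Scan below saturation, subtract background and divide the 110 kDa signal by cytochrome f. Look for a repeatable rise with nitrate, adjusting the timings if your strain is untested. If those lanes stay empty too, investigate induction, extraction and whether your antibody recognises the algal protein.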